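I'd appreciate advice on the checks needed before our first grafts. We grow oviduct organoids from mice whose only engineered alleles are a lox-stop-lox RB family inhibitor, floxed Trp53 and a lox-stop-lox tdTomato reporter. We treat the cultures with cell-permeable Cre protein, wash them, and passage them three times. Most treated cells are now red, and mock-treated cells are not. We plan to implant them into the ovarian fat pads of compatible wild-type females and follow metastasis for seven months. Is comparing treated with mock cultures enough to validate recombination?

Yes, that comparison suits your design. The time to look further is when an animal carries both a Cre transgene and the conditional alleles throughout its body. Pax8rtTA;TetOCre, for example, recombines thymic epithelium without doxycycline while the oviduct appears tight, and disabling the RB family there can enlarge the thymus fatally. With such mice you must examine untreated thymus and select tissues by where the mutation could do damage.

Your donors have no Cre gene, and your hosts have neither Cre nor conditional alleles. The enzyme was supplied briefly in culture and will be long gone by surgery. There is no route to that thymic problem, so you can proceed with the standard checks.

1. Keep treated and mock cultures from each donor at matching passages, ideally using at least three donors.
2. Measure red cells as a fraction of live epithelial cells in each culture, setting the gate with reporter-negative cells. Mock cultures should stay at background.
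3. Confirm by PCR that the inhibitor's stop cassette and the floxed Trp53 segment have been excised. Loci recombine with different efficiencies, so red fluorescence alone does not establish either event.
4. Verify inhibitor expression by immunoblot or staining, and check PAX8 and keratin to confirm that the cultures retain their secretory epithelial identity.
5. If many cells remain unrecombined, sort the red population, expand it, and repeat the PCR. Test for mycoplasma before implantation.
6. Randomize age-matched hosts to recombined or mock organoids, and implant equal cell numbers. Record the donor for every graft so that you can account for it in the analysis.
7. Follow weight, abdominal distension and tumor burden under your approved humane endpoints. At necropsy, examine the graft site, omentum, peritoneum and other likely metastatic sites, and confirm red deposits by histology.

Once the cultures pass the first five steps, book the surgeries and keep your seven-month schedule.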